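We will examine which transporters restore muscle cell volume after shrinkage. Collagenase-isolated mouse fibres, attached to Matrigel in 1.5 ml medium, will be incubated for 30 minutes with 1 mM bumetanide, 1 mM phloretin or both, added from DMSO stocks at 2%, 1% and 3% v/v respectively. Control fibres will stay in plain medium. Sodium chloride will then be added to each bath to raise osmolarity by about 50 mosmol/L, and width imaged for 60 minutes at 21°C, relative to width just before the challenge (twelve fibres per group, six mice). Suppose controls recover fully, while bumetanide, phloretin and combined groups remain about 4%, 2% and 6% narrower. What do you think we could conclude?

Your deficits of 4%, 2% and 6% look like additive drug effects, but they also track the solvent exactly, with 2% narrowing for every 1% DMSO and none in the solvent-free controls. These are large doses: 1%, 2% and 3% DMSO are roughly 140, 280 and 420 mM, against a challenge of 50 mosmol/L. DMSO permeates cells and should largely equilibrate within 30 minutes, so I wouldn't treat it as a sustained osmotic load. However, each treated group undergoes a different shrinkage and reswelling before your baseline, and remains in enough solvent to plausibly alter membrane transport. Your salt challenge should reduce width by only roughly 5–7%, so a solvent effect of a few percent could explain the whole result.

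Drug selectivity is a second problem. Around 10 µM bumetanide largely blocks NKCC1, whereas 1 mM also affects potassium-chloride cotransport and other anion pathways. Phloretin at 1 mM affects glucose transport, water and anion channels, and mitochondria. Even a real drug effect would not identify a particular transporter.

You could conclude that untreated fibres recover and that these drug and solvent mixtures impair recovery, but not that two transporters contribute additively. NKCC1 remains plausible, but this design cannot separate it from DMSO. I would repeat with the same DMSO concentration in every bath, ideally 0.1–0.2%, keeping plain medium as an additional control. Use about 10–20 µM bumetanide and a lower phloretin dose range, and confirm that width is stable before adding salt. Running 1%, 2% and 3% DMSO alone would show how much of the original pattern the solvent produces.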